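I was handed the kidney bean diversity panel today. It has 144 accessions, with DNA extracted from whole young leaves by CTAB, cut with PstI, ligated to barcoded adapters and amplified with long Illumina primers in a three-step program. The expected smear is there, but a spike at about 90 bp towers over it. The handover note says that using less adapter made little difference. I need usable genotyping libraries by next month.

A 90 bp spike from total bean DNA cut with PstI suggests mitochondrial template, so treating it as dimer would probably miss the source. Partial primer annealing is the likely, unproven mechanism. I'll compare total, mitochondrial, nuclear, chloroplast and lambda DNA with water, expecting the spike only in the first two.

To suppress it, I'll release organelle DNA from ground leaf in buffer containing 0.5% Triton X-100, spin at 200 g for 10 minutes and extract the nuclear pellet. Then I'll run about 24 two-step cycles of 95°C and 72°C, 20 seconds each, checking traces before gel selection.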